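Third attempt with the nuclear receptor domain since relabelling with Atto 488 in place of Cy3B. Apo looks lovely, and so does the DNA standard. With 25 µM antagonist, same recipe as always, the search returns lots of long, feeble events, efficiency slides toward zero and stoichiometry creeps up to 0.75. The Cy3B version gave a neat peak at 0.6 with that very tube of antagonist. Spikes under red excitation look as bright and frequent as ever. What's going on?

Most likely the antagonist, or an impurity in it, fluoresces under your blue laser. Changing from Cy3B to Atto 488 presumably moved your excitation from green to around 485 nm, where many more compounds absorb, so the same tube could have been invisible before. At 25 µM, even a faint emitter raises the background enough for the search to mistake it for long, weak bursts. Extra donor-channel photons pull efficiency down and stoichiometry up, while the unchanged red spikes suggest that your protein and acceptor are fine.

Record buffer with 25 µM antagonist and no protein, alongside a matched vehicle blank, at your usual settings. A raised, steady baseline under blue excitation with the antagonist would confirm it. Occasional slow humps would suggest fluorescent compound particles as well, in which case spin the working solution at about 20,000 g for 15 minutes, bearing in mind that this can lower the dose. If the blank is dark, add unlabelled receptor to check for fluorescence on binding, though that is much less likely.

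You may be able to rescue your three datasets. Estimate the background from each antagonist run, search on photons from red excitation, and calculate background-corrected efficiency and stoichiometry within those windows. A dual-channel burst search with thresholds relative to the local background also works. Stoichiometry should return to the apo value, although efficiency needn't be 0.6, because the new pair has a different Förster radius.

For the next run, try 1, 3 and 10 µM antagonist and use the lowest concentration that saturates. Twenty times the Kd gives about 95% occupancy, so a nanomolar binder needs far less than 25 µM. A fresh or repurified batch will help if an impurity is responsible.

If you need the full dose and the background still swamps the bursts, go back to Cy3B, which you know works. Remeasure apo with it too, so that the comparison uses one dye pair.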